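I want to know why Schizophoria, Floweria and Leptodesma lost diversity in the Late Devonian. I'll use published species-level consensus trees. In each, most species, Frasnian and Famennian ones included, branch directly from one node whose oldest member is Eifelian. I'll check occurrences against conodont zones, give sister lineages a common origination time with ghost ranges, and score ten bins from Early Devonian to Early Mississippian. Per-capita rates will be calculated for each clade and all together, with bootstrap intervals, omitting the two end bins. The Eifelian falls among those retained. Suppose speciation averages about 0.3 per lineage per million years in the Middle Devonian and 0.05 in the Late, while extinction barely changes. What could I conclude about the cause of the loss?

A many-branched consensus node usually represents unresolved relationships. Giving its descendants a common origination time drags them all back to at least the Eifelian, including species first seen in the Frasnian or Famennian. This transfers Late Devonian originations into the Middle Devonian, while the added ghost lineages inflate the denominators of both rates. The method would therefore produce falling speciation even if the true rate were constant. Bootstrapping, pooling clades and dropping end bins all preserve that bias. Recalculate across alternative resolutions, including stratigraphically consistent ones, and compare with sampling-corrected occurrence rates.

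As they stand, these numbers cannot tell you whether reduced speciation or increased extinction caused the loss.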